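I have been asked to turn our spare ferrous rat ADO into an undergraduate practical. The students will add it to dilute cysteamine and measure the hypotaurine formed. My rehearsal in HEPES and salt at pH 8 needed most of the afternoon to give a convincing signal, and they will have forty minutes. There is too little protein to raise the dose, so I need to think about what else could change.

I should try 55% glycerol, using 688 µL of 80% stock per milliliter of reaction. It makes mouse ADO about sevenfold faster on dilute cysteamine, apparently by helping both thiolate and amine bind the ferrous iron. My plain buffer forgoes that, a few percent would hardly help, and sucrose, PEG-200 and BSA inhibit. The evidence is slight and covers only mouse, so I will compare initial hypotaurine formation at 0, 40 and 55%, with gentle aeration, enzyme-free blanks and matched standards. Every bench will then get the same winning mixture.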